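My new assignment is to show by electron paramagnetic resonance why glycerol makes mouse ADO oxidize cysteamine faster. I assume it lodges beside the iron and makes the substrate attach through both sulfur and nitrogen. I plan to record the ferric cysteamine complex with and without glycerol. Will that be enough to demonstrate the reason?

I'm treating a hypothesis as settled. The acceleration itself is solid: 55% glycerol gives about sevenfold at low cysteamine and 2.5-fold at saturation. Thickness alone doesn't explain it, since sucrose, PEG-200 and bovine serum albumin inhibit. Glycerol also increases the fraction of ferrous enzyme that binds cysteamine together with nitric oxide, an oxygen mimic, and that fraction tracks activity.

My picture of glycerol beside the iron would fit this, but so would a general solvent effect that steadies a form ready to bind substrate. Seeing more complex wouldn't choose between them.

I've also picked the wrong oxidation state. The ferric complex is inactive, and its signal stays the same at glycerol levels that speed turnover.

I'll therefore prepare ferrous enzyme anaerobically with cysteamine and nitric oxide at 0%, 25% and 55% glycerol, counting what the stock contributes. At those same levels, I'll measure initial hypotaurine formation in air, in triplicate, with enzyme-free blanks and matching standards. I'll plot bound fraction against rate and present the two mechanisms as candidates.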